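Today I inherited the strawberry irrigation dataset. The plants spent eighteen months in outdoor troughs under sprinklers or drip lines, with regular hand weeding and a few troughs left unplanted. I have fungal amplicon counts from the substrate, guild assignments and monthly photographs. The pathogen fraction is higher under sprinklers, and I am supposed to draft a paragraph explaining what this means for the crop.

Eighteen months of damp substrate outdoors is plenty of time to grow moss, and hand weeding would leave it behind. Its parasites count as plant pathogens too, so my total may say little about strawberries.

I'll score the photographs for moss, liverworts and weeds first. Then I'll divide each variant's sprinkler-minus-drip difference in mean relative abundance by the difference for the whole guild. For the biggest contributors, I need verified names and published hosts. I can't take a shortcut through the unplanted troughs, since without a canopy they offer moss a different habitat.

The essential job is rerunning abundance and diversity without the top taxon, and without specialists on other plants, keeping all the estimates side by side. If the effect leaves with a moss parasite, my paragraph will say we have no clear evidence of changed pressure on strawberries. If a real strawberry pathogen leads, I must take it seriously.

Moss is only a hunch with little evidence behind it. Sequencing moss and crop tissue separately would help settle it.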